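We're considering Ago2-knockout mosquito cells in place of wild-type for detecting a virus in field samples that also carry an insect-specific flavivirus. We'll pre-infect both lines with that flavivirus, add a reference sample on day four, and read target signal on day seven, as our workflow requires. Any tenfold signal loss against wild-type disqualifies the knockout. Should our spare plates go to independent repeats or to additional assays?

This resembles a risky design, since prolonged stress can destroy cells whose failure is then given a subtler explanation. Mouse hypothalamic neurons deprived of inhibition can die, probably from overexcitation, so a lesion gets read as altered signalling. Similarly, acute flavivirus infection can severely injure RNAi-deficient cells, probably mimicking exclusion and preventing any conclusion about whether Ago2 is needed.

But that error arises only when you assign a mechanism to the drop, and your rule assigns none. Your knockout may well be damaged. Whether it loses signal by dying or by excluding the target, it is an equally poor detector under your working conditions.

Spend the plates on independent repeats, with both lines paired in each run. Estimate the mean log signal ratio and its confidence interval, and apply your tenfold cutoff.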